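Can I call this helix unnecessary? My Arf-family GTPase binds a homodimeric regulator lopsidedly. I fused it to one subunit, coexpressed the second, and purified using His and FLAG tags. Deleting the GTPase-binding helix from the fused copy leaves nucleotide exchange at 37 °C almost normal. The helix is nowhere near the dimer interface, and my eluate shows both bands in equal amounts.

Not yet. Gripping the GTPase may be what keeps your complex together. Without that helix, the second subunit can leave after purification and form wild-type dimers, which may supply the activity you see. Equal bands cannot exclude this.

Run every construct, including the reciprocal deletion, through size exclusion with multiangle light scattering at 37 °C in assay buffer. Call the helix unnecessary only if your mutant stays one species of the expected mass. If free dimer or larger assemblies appear, you measured a mixture, and your conclusion must come from constructs that stay whole.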